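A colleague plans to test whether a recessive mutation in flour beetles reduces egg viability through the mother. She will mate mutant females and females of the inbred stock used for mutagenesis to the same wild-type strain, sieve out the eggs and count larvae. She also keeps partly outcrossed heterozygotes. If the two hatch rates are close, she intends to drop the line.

A quick "no effect" could just mean two poorly hatching stocks. One fruit fly screen parent hatches around half its eggs, while partly outcrossed heterozygotes top four-fifths. My bet is that its eggs fail by the first division, and I'd check the beetles for similar trouble.

Run the heterozygotes too. If the controls disagree, stage timed, DAPI-stained embryos, comparing all genotypes with and without eggs that haven't completed cycle 1. That can expose later delays, though it loses earlier effects and cannot apportion hatching loss. Keep the line until the controls agree.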